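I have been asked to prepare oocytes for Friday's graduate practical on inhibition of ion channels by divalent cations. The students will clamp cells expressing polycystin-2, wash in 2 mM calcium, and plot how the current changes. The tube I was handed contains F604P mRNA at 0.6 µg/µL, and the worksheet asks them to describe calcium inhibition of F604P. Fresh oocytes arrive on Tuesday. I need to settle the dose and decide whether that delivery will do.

Inject 50 nL on Tuesday and record on Friday, as for any routine expression job. That gives each oocyte 30 ng and three days in culture.

The protein's name made me pause, because wild-type polycystin-2 can need about 90 ng and a week before its current becomes measurable. But my tube holds the gain-of-function mutant, which gives current on the ordinary schedule. I would also worry if it were standing in for the normal channel, since the two can respond to polycystin-1 in opposite directions. Here the worksheet asks only about the mutant itself.

Raising the dose and waiting longer would just put the class's cells at risk, as 60 ng of F604P can kill most oocytes by day 5.

I will inject water controls alongside and test a few cells on Friday morning. The students can start in buffered 100 mM NaCl, hold at −50 mV, and step from −100 to +100 mV. They will repeat the steps with calcium present and again after washout, then compare the background-subtracted curves.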